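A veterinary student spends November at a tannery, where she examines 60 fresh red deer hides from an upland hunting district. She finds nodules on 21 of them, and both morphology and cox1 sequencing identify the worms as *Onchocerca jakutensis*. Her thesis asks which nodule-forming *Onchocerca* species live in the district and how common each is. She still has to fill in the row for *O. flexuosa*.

**1. Most people would enter "below 5%", using 3/60. Is that justified?**

No. That assumes perfect detection, but skinning leaves *O. flexuosa* nodules mostly in the carcass's back-muscle fascia. Detection on hides may be near zero, so she should give no limit.

**2. What can she report?**

She confirmed *O. jakutensis* on 35% of hides. *O. flexuosa* was inadequately sampled and could be common.

**3. What would establish species composition?**

She should search matched hides and untrimmed carcasses, chosen regardless of visible nodules, and identify worms from both.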